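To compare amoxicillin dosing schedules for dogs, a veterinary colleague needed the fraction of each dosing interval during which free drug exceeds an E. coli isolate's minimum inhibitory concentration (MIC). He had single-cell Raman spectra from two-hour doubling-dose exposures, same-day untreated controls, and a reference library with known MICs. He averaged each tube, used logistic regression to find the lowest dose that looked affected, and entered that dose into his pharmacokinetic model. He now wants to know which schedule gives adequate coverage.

Revisit the MIC before comparing schedules, because every coverage figure depends on it. Near that concentration, amoxicillin can push susceptible cells in opposite spectral directions while leaving others unchanged. Tube averages then hide much of the response, and logistic regression on single cells cannot capture both extremes. The MIC may come out too high. Under simple exponential elimination, each doubling of that error removes about one half-life from the predicted time above MIC.

Recalculate from individual spectra, subtracting from each the untreated mean of its own strain and day. Teach a radial-kernel support vector machine to separate untreated susceptible library cells from those given inhibitory doses. Apply it cell by cell to the isolate, and take as the MIC the dose where the majority turns to affected.

Then rerun the schedules at that value, at half of it and at double it. If the choice changes, the spectra have not settled the question. This readout has only limited validation, so confirm the MIC by broth dilution before it guides treatment.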